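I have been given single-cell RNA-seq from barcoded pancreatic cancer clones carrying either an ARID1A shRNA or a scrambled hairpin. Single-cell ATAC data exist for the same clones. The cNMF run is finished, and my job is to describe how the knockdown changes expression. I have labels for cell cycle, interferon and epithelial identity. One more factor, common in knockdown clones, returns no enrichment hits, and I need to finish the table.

Before writing "residual," I should ask whether its cells resemble one another. NMF can pool cells that each derepress different genes. I'll measure median pairwise correlation among its highest-usage cells, then correlate each clone's median usage with its dispersion, the median distance to its PCA centroid. Shuffling each gene across cells and refitting gives me null factors for both statistics. Unusually low similarity and unusually strong positive tracking of dispersion, surviving depth matching and backed by ATAC entropy, would indicate an axis of transcriptional variability. Another line might show it through different genes.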